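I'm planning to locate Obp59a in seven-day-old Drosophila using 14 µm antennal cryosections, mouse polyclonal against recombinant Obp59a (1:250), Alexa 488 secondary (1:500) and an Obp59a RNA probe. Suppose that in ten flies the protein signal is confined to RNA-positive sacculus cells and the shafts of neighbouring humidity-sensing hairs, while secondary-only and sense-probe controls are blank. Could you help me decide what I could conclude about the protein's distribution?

Immunofluorescence on sections was developed largely for soft tissue, and it relies on accessible antigen, low background and a target that stays put after fixation. An antenna differs in having cuticle, which can fluoresce, adsorb antibodies and shield the inside of hairs. Here, however, autofluorescence or sticky secondary antibody would appear in the blank secondary-only control. Sectioning at 14 µm exposes cells and many lymph spaces, and the stained shafts show that antibody reaches at least those hairs. Some intact hairs elsewhere could be inaccessible, but a substantial hidden source should still reveal itself in sectioned cell bodies. Appreciable diffusion of this small, soluble protein would give a haze, which does not fit such a confined pattern.

The method also relies on primary antibody specificity, which the secondary-only control does not test. Antennae contain many abundant odorant-binding proteins that a polyclonal might recognise. Their sequences are highly divergent, though, and binding to them would generally label other sensilla or RNA-negative cells. To explain this result, the unintended target would have to share the very restricted distribution independently shown by the RNA probe. That is unlikely, although staining a null mutant would be the formal test.

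Protein in shafts beyond the RNA-positive cell bodies is expected, since support cells secrete odorant-binding proteins into the lymph within neighbouring hairs.

The reasonable conclusion is that, in seven-day-old antennae, detectable Obp59a is restricted to the sacculus cells that produce it and the adjacent humidity-sensing hairs, consistent with local secretion into those sensilla. This establishes its location, while its role in humidity sensing remains a separate question.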